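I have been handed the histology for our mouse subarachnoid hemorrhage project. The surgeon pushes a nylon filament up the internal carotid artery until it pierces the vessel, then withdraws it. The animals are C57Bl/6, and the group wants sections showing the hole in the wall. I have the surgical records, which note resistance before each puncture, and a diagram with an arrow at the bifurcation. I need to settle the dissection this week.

If I trim around that arrow, I will probably discard most of the tears. In this strain, the filament usually seems to leave the proximal intracranial carotid. The artery turns sharply just inside the skull, and stiff nylon may simply carry straight on. The recorded resistance could be that bend, so it doesn't prove arrival at the bifurcation.

My specimen therefore has to start at the carotid canal. I will cut flush with its inner opening, under direct vision. Because sites vary, I will keep the whole intracranial carotid, a middle cerebral stump and the proximal anterior cerebral artery.

The evidence is thin, and these landmarks lack histological validation, so I want pilots first. In freshly euthanized mice, we will advance our filament about 2 mm past resistance and leave it there. I can then ease the brain up and record the exit.

I will section from the proximal end, looking for a breach with intact wall on both sides. If it is missing or touches the edge, I will examine the skull base stump.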